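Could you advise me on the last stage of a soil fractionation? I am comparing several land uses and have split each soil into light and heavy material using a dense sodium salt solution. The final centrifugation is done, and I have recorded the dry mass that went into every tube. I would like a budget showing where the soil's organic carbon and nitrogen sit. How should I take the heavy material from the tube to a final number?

A heavy fraction leaves such a solution saturated with sodium, and it releases organic matter once water dilutes the salt. Washing it clean therefore understates its carbon, by around a tenth of the soil total after three rounds.

1. Test the reagent to establish that it contributes no appreciable C or N.
2. Remove the supernatant and dry the pellet, without rinsing, at about 50 °C.
3. Take its constant weight, salt included, and grind it thoroughly.
4. Multiply its C or N concentration by that weight and divide by the starting dry soil mass. The salt cancels out.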